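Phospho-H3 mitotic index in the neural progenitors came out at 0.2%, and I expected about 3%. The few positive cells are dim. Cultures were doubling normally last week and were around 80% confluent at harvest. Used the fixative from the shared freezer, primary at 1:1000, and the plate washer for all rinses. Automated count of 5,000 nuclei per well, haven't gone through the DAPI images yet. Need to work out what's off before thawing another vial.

My best bet is that the plate washer stripped off the mitotic cells, which are rounded and barely attached. That would leave mostly G2 cells, whose phospho-H3 signal is dim.

Go through the DAPI images before thawing anything. At 3%, you should see dozens of obvious mitotic figures per 5,000 nuclei. What you find separates the causes:

1. If figures are missing, suspect wash loss. Skip the rinse before fixation, add an equal volume of 8% PFA directly to the medium for 15 minutes, and wash gently by hand.
2. If figures are present but unstained or dim, suspect old or unsuitable fixative, or weak antibody. Check whether that freezer bottle is methanol/acetic acid, which can extract histones when used before staining. The loss varies between labs, so compare it with fresh PFA. Permeabilise with 0.2% Triton for 10 minutes, and try the primary at 1:200 and 1:500 overnight at 4°C.
3. If figures are bright but uncounted, loosen the size and shape filters, which often reject condensed chromosomes.
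4. If figures remain scarce with gentle handling, the cultures may have slowed through crowding or growth factor depletion. Harvest at 50 to 60% confluence, a day after feeding, and check with a one-hour pulse of 10 µM EdU.

If you still have cells growing, compare hand and machine washing on one plate. Include a hand-washed well given 100 ng/mL nocodazole for four hours as a positive control.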